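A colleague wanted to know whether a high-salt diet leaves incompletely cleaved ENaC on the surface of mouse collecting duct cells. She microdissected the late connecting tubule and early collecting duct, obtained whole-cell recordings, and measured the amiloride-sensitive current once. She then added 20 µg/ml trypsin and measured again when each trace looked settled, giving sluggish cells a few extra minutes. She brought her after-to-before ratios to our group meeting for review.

Those ratios could misstate activation in either direction. The trypsin response usually peaks within 3–5 minutes and then fades, while current in this segment creeps upward even without enzyme. She should repeat the recordings, cycling amiloride every two minutes throughout. With trypsin starting at zero, she should divide each cell's amiloride-sensitive current at +3 minutes by that at −1 minute, then subtract the mean ratio of identically timed, mock-treated cells from the same segment and diet. These timings come from one laboratory, so she should first confirm the peak in pilot recordings.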